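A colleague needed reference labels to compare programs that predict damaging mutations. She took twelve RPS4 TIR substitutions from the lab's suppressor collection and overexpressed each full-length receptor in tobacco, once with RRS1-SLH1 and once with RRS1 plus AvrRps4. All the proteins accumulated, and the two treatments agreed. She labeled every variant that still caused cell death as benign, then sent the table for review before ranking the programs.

The benign labels are not ready to use. Both treatments rely on the overexpressed receptor pair, which can support death despite a TIR signaling defect. Their agreement does not exclude that shared weakness, and a program could be penalized for correctly predicting damage.

She should clone all twelve substitutions into the autoactive fragment, residues 1–250 with C-terminal GFP, and express each in tobacco with no partner or effector. Each leaf needs the wild-type fragment and GFP alone. She should take immunoblot samples before collapse and score death after roughly three days.

The table can then be relabeled. A normally accumulating variant is impaired if death is reproducibly reduced in either format, even when the complete receptor looks normal. Only variants active in both remain provisionally benign.

There is little evidence on whether the fragment also flags harmless changes. She should add a known neutral substitution if possible, and check both discordant and provisionally benign alleles genetically before using them to rank the programs.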